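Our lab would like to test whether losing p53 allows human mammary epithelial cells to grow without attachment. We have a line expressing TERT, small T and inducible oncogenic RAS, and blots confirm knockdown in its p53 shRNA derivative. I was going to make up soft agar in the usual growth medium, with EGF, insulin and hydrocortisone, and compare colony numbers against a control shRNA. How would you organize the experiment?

Add an arm in which those three supplements arrive three days late. When they are always available, even p53-intact cells may form many colonies, giving you a false negative.

Grow the cells without inducer and wash them in supplement-free medium. Plate in 0.35% agar on a 0.6% base. Both layers and the overlay should contain RAS inducer but no EGF, insulin or hydrocortisone. On day 3, feed with all three at their normal concentrations plus inducer, using equal volumes everywhere. Repeat every two to three days and score near day 21.

Test both shRNAs on this schedule and your original one, including uninduced wells, and adopt whichever leaves few control colonies and many knockdown colonies. That pilot matters because the timing comes from a single system with tamoxifen-activated RAS. If controls stay high, check for serum or pituitary extract and lengthen the gap. If nothing grows, check viability and shorten it.

Describe any difference as p53-dependent colony formation after transient deprivation, since stress tolerance may contribute.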